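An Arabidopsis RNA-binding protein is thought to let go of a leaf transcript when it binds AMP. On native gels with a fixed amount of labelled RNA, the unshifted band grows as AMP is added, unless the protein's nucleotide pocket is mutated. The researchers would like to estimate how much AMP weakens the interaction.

Unshifted RNA is what remains after soluble binding and precipitation take their shares: free = input − complex − smear − insoluble. AMP can thus raise it just by preventing precipitation, which would also require an intact pocket. To separate the terms, quantify bands, smear and wells against the RNA-only lane, treating any shortfall as possible precipitate. Steady complex with declining well or missing signal suggests solubilization. Then measure Kd in centrifuged solution, under conditions where little pellets. Infer weakening only if AMP raises Kd clearly beyond replicate error and a nonbinding analogue's effect.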